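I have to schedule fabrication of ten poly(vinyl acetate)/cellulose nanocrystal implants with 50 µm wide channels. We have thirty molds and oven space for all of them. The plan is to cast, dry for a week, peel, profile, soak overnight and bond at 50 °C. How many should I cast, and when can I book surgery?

The obvious worry is a drying bottleneck, but all thirty fit at once.

More troubling is that my only inspection precedes the hardest steps. Whatever fails afterwards will already have been counted as good. Antiviral particle batches mislead similarly, giving normal counts but weak suppression, probably because inactive particles count too.

Booking on good profiles would leave me short of working implants. These cast channels lose about half to three quarters of their depth during soaking and bonding, and perhaps only a quarter of devices pass a flow test.

I will add an hour's pressing at 90 °C, with the dried films still on their molds, and keep the width, as 100 µm collapses in vivo even after pressing. Expecting roughly half to pass, I will cast thirty, allowing some for sectioning. I will book once ten submerged devices pass air solely through their outlets.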